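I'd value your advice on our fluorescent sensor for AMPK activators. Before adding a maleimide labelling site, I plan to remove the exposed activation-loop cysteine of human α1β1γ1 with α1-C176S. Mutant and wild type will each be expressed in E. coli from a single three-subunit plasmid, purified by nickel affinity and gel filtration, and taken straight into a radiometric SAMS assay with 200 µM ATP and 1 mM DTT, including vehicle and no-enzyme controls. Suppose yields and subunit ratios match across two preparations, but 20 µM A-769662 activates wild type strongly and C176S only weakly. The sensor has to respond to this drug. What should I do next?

The tempting interpretation is that Cys176 is needed for the drug response, but it sits in the activation loop, well away from the A-769662 pocket between the kinase N-lobe and the β1 carbohydrate-binding module. Matching yields and subunit ratios argue against failed assembly. Differential oxidation is also an unconvincing explanation with DTT present, particularly as the protein retaining the cysteine is the one that works.

The phosphorylation history of the two proteins could be quite different, however. E. coli supplies no upstream AMPK kinase, and your protocol adds none, so both should be essentially unphosphorylated at Thr174, the site conventionally called Thr172. In that state, strong activation by A-769662 depends on phosphorylated β1 Ser108, which helps form the drug pocket. AMPK puts that phosphate on itself, and can do so during bacterial expression using its low basal activity.

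A substitution two residues from Thr174 could reduce that basal activity enough to leave Ser108 largely unmodified. You would then have a mutant with a perfectly serviceable pocket that was never primed. Repeat preparations would reproduce the difference, and neither vehicle nor no-enzyme controls would expose it. A short assay with 200 µM ATP need not let a sluggish kinase catch up. Alternatively, serine may really disturb the coupling between drug binding and catalysis, but your comparison cannot yet distinguish these explanations.

I would keep C176S for now and treat both proteins with CaMKK2 and MgATP, so that the activated complexes can autophosphorylate Ser108. Repurify them and repeat the assay with an A-769662 titration. Measure Ser108 and Thr174 phosphorylation before and after treatment, so you know you are comparing equivalent material. Judge the mutant against equally treated wild type, since the higher basal activity will shrink fold activation in both.

I think deficient Ser108 phosphorylation is more likely than not. If the response returns, build the sensor from primed protein. Only a defect that persists with matched phosphorylation would justify trying another substitution.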